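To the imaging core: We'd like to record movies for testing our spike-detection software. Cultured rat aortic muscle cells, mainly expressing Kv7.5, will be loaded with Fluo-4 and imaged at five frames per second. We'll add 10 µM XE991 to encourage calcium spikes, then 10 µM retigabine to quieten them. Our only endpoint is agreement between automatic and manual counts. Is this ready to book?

Your sequence resembles experiments that assume a drug has removed its target from play. Those mislead when surviving activity gets amplified and the effect is credited to something else.

The amplification may well happen here. XE991 at 10 µM can leave much of a Kv7.5-containing channel's current intact, and retigabine can restore it beyond baseline, unlike with Kv7.4. Reports differ, so anyone claiming an off-target action would first need to check the extent of block.

But that error requires a conclusion about mechanism, and you are drawing none. Software and human will score the same movies, whichever channel ends the spikes. You need no electrophysiology or extra doses. Book the session, use both drugs at 10 µM, and compare the counts as planned.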